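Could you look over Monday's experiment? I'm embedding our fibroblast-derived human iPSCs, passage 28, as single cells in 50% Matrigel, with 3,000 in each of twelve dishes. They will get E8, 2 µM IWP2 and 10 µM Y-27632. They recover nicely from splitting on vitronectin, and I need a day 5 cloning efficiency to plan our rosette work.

Make one change: include 1% (w/v) human or bovine serum albumin alongside the Y-27632 and IWP2 for the first 24 hours. E8 supplies none, and good recovery on vitronectin is misleading, because lone cells in gel often die with only the inhibitor. With both, expect survival similar to using 10% CloneR.

Experience elsewhere is mixed, so divide your twelve dishes equally among Y-27632, albumin, both, and CloneR, all with IWP2. Work out 100 × colonies / 3,000 for each, and let that decide your routine medium.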